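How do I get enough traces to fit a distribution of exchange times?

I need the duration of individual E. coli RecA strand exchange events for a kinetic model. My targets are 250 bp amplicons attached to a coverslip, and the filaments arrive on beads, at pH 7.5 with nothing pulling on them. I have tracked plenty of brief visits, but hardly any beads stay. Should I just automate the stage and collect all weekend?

More recording would mostly add background to your histogram, because short, completely paired targets are nearly unreactive in this setup. Remake yours with single-stranded overhangs: pair the anchored 250-mer with a central 178-mer, so that 36 bases at either end can pair with the incoming strand. Remove unannealed anchors on a gel. Around one encounter in seven should then hold, with little sticking in the absence of RecA. Fit only traces that finish at the Brownian motion of a full-duplex standard, and allow in your model that these events may start by RecA-assisted annealing.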